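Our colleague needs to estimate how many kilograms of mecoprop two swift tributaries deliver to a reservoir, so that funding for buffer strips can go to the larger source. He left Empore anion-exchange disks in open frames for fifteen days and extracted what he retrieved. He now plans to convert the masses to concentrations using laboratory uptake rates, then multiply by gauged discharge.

These masses cannot support a funding decision. Unshielded disks can start breaking down after about seven days in swift water, and they approach equilibrium sooner, so both the loads and their ranking could be wrong. That timing is approximate, and he can check it with spares. He should save open frames for screens lasting one to four days and resample with calibrated disks behind 0.2 µm polyethersulfone membranes. Even then, half-equilibration can take just six days, so he must establish mecoprop's linear window and retrieve within it before calculating loads.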